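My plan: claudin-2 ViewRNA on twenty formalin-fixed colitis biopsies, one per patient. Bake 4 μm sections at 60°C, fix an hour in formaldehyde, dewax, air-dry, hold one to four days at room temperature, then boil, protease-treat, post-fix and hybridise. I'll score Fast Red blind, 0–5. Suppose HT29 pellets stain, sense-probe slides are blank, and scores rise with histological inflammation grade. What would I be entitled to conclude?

Let's follow the transcript. It starts in crypt epithelium, is crosslinked in place by formalin, and is fixed again after baking. Dewaxing removes its covering, so could it decay during the wait? It is dry and immobilised, leaving RNases little chance to act, and branched-DNA probes tolerate some fragmentation. To create our trend, three extra days would have to cost whole score points, and the milder biopsies would have to wait longest. Substantial loss that quickly is unlikely.

Boiling and protease then expose the RNA, and post-fixation holds it there. Some stays masked or washes away, but we have no particular reason to expect greater losses from mildly inflamed tissue. Stained HT29 pellets show that detection works.

Finally, bound probe recruits alkaline phosphatase, which deposits Fast Red. Could endogenous phosphatase or sticky inflamed tissue supply the colour? Boiling should largely inactivate the enzyme, and either artefact would also show on our blank sense slides.

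We can therefore conclude that claudin-2 mRNA staining increases with histological inflammation across these twenty patients. That is a semiquantitative association, which may reflect more expressing cells, more transcript per cell, or both. Protein levels, barrier leakiness and causation would need their own experiments.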